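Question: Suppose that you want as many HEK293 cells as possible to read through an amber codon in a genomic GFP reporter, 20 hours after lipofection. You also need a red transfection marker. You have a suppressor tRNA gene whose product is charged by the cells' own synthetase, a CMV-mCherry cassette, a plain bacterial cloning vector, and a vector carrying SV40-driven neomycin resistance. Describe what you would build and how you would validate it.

Model answer: Charging is the obvious concern with an introduced tRNA, but the host enzyme provides it here.

The real choice is which genes will share a molecule. Linking them guarantees joint delivery, yet an active unit can inhibit a linked one that another polymerase transcribes, perhaps by affecting the plasmid's nuclear location. Linking mCherry to the tRNA would thus sacrifice the green cells I want, and the resistance cassette might do so too.

A strong Pol II cassette, in tandem or convergent orientation, can make suppressor-positive cells several times rarer, leaving fewer than 2%. Normal marker counts and bright remaining positives conceal the deficit.

I would clone the tRNA alone into the plain vector and co-transfect mCherry on a second plasmid. To verify that separation preserves output, I would compare this mixture with tRNA alone and with a combined construct, matching copies and adding promoterless filler. Marker alone would define background. At 12 and 20 hours, I would judge each design by its green percentage among all live cells.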